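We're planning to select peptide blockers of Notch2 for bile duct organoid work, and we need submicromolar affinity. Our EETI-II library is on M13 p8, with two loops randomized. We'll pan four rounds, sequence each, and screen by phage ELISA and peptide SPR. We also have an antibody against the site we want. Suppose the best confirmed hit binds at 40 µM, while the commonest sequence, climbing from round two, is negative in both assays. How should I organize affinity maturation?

Consider two parents: the 40 µM hit and the commonest sequence. In this system, an early, dominant clone can bind too weakly for ELISA or SPR and still give a submicromolar descendant. Maturing only the screen positives could discard a parent able to improve a hundredfold or more. The evidence is a single case, so your confirmed hit may do just as well.

First, pan equal inputs of the candidate and unmodified EETI-II phage once, with and without Notch2, and titer without amplification. Keep the candidate if its recovery depends on Notch2 and exceeds the scaffold's. Otherwise, set it aside. Include your antibody as a competitor. Inhibition suggests overlapping sites, though a lack of it does not exclude binding.

Then do the following with each retained parent.

1. Replace every non-cysteine position individually with NNK, including the loops your library left fixed. Pool the oligos equally. Pan once in solution with 200 nM biotinylated Notch2, then once on solid phase with 20 nM.
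2. Compare each amino acid's frequency at each position before (F0) and after (F1) selection. Score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0.
3. Guided by the scores, fully randomize the untouched loops with NNK in separate p8 libraries. In another, softly randomize the original loops with 70:10:10:10 base mixtures favoring the parent. Pan for one solution round and three solid-phase rounds.
4. Only then move about ten top clones to monovalent p3. Keep those with ELISA signals above twice the BSA background.
5. Build two p3 libraries from each, one fully randomizing a secondary loop that showed residue preferences and one softly randomizing the original loops. Pan for one solution round and four solid-phase rounds.
6. Measure several descendants by SPR as folded synthetic peptides, expecting most to remain micromolar.

Take the tightest peptides, whichever parent they came from, into your Notch2 blocking assay.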